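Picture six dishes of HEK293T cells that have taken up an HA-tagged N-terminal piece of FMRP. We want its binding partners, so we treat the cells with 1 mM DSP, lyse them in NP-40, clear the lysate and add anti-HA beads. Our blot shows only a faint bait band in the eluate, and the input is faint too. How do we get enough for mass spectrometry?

Most of you would add dishes, or perhaps halve the DSP. But even 0.5 mM can put most of this bait in the discarded pellet, probably by tying its RNA-protein assemblies together. Drop a hundredfold, to 10 µM for 30 minutes at room temperature. Bracket that with doses from 0.5 to 100 µM, because stopping at 50 can miss the window entirely. Blot both fractions, and take the highest dose that leaves bait and endogenous FMRP as soluble as in untreated cells. Better partner recovery isn't guaranteed, so compare against a pulldown without DSP.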